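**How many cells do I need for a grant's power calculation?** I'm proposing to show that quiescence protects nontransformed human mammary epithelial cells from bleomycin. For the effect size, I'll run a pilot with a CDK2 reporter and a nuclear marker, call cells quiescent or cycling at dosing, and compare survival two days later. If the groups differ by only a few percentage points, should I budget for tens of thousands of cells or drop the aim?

**Best answer:** That pilot cannot justify either choice. In these cells, genotoxic stress rapidly sends many cycling cells into CDK2-low quiescence. Depending on the stress, expect anything from a fifth to most of them. Those converters may gain protection and raise your cycling group's survival, so you could be powering the study on a badly diluted difference.

Get the effect size this way instead:

1. Plate subconfluent cells expressing DHB-mVenus and fluorescent H2B. Include wild type and p21 knockouts, with drug and vehicle wells for each.
2. Take frames every 12 minutes for 16–24 hours. Swap half the medium for 2× bleomycin or vehicle, and film for about two more days.
3. Calculate CDK2 activity as the reporter's cytoplasmic/nuclear ratio.
4. Set apart lineages that were quiescent at dosing. Call a cycling lineage a converter if its daughters remain at or below 0.5 from 3 hours after anaphase, or its activity sinks below 0.6 without mitosis. The remainder are persistent cyclers.
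5. Record death when H2B condenses without division. End a lineage at its last member's death, and make a Kaplan–Meier curve for each class. Persistent cyclers survive worst in these cells.
6. Choose a fixed time after dosing, classify the lineages alive then, and count only subsequent deaths. Cells that die before they can convert otherwise count as persistent, which may exaggerate the converters' advantage. If that advantage disappears, leave it out of the proposal.
7. Compare the genotypes. Knockouts lack spontaneous quiescence, rarely die unstressed, and survive stress substantially worse. Present that as support rather than proof, because p21 also affects apoptosis.

Base your power calculation on the class differences from step 6, and budget enough starting lineages to fill the smallest class that you intend to compare.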